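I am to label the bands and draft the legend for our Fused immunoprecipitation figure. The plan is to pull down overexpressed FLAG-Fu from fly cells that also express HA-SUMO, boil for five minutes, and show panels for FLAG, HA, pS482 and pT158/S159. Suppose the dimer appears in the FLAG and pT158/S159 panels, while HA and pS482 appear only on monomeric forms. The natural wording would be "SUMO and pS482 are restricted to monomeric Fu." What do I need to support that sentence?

Those panels can't support it. The SDS-resistant Fu dimer carries SUMO and pS482, but antibodies miss both while it stays assembled, even when the SUMO is tagged. My controls would only make the mistake persuasive. The pT158/S159 signal shows that the dimer transferred, and the monomer signals show that the antibodies work. Neither shows that these two epitopes are accessible in the dimer.

Why should they be hidden when the activation loop isn't? The structure responsible hasn't been established, so I'll keep mechanism out of the legend. My next move doesn't depend on it, since releasing the monomers exposes both modifications.

I need an extra panel. I'll run the affinity-purified Fu on an SDS gel and cut out the dimer, using the size markers to find it. This has to come first, or released monomers would run together with those already in the pull-down. I'll electroelute and concentrate the protein, then hold it in 2× SDS loading buffer at −18°C for 4 to 8 days. That wait has to go in the schedule. The dimer appears to survive our usual boil, and I can't assume that longer heating would separate it and preserve the modifications.

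Next I'll run equal aliquots of isolated dimer side by side, one intact and one dissociated, and probe for FLAG, HA and pS482. FLAG must show dimer in the first lane and monomer in the second for the comparison to count. More HA or pS482 relative to FLAG in the second lane would show that the intact band under-reports it.

I'll label the upper band "SDS-resistant Fu dimer" and the new lane "monomers released from isolated dimer." The word "restricted" goes, and I'll describe the dimer's modifications from the new lane.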